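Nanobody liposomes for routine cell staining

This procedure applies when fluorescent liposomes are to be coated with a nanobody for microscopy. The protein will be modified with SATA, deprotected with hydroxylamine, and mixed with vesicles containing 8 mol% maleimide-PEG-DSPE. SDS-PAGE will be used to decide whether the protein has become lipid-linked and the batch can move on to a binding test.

Extra-heavy products warrant attention when a nanobody is reduced with TCEP for attachment through one terminal cysteine. There, harsher reduction is thought to open the internal disulfide and admit additional lipids. This preparation never meets TCEP, and SATA places thiols on several amines, so multiple attachments are expected and the standard procedure applies.

1. React the nanobody with SATA in amine-free buffer, because buffer amines would compete for the reagent. Desalt to remove the excess.

2. Deprotect with hydroxylamine in the presence of EDTA for the normal time. This uncovers the added thiols without reducing the native disulfide, so there is no reason to shorten or chill the incubation.

3. Desalt and mix promptly with the liposomes near neutral pH, since free thiols oxidize on standing.

4. Quench the remaining maleimide and remove unbound protein, which would compete during staining.

5. Run the product beside unmodified nanobody. Several shifted bands are normal for this chemistry. If shifted protein is present and little free protein remains, send the batch on to the binding test.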